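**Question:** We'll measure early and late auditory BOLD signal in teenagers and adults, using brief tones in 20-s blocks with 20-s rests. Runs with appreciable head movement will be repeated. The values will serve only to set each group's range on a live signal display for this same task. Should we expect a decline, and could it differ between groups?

**Best answer:** Fidgeting teenagers are the usual concern, but you're replacing those runs.

Comparing declines across closely spaced events can mislead, because lingering after-effects get counted as changes in responsiveness. Similarly, nucleic acids in a lysate raise a fluorescence binding readout, probably through viscosity, and get counted as protein. In fMRI, accumulating undershoots lower the plateau, so groups can decline differently while adapting identically. An adaptation claim would therefore need the post-block offset.

That error requires assigning a cause to the decline, however, and you're only scaling a display. It must show the actual signal, whatever produces it.

Expect an early peak and probably a lower plateau, possibly with different drops by age. Measure 4–6 s and 12–20 s against the pre-block baseline and set your ranges as planned.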